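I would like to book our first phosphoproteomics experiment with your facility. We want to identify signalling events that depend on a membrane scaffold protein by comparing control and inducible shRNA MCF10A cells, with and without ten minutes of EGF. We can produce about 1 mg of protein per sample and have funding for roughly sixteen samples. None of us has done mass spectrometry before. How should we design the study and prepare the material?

I'd run four conditions (control and knockdown, each with and without EGF) in four independent biological replicates. All sixteen fit in one TMTpro set, with phosphopeptide enrichment and fractionation, and 1 mg each is ample. Label-free DIA is a good alternative if you expect to add samples later.

1. Use an inducible non-targeting shRNA as the control and give both lines doxycycline, assuming that is your inducer. Keep a second hairpin or a rescue for validating hits.

2. Pilot by western blot, confirming knockdown (often at 72 to 96 hours) and the phospho-EGFR, ERK and AKT responses. Blot total EGFR too, since losing a partner sometimes lowers a receptor's abundance. If it falls, weaker signalling could simply reflect less receptor, so try a shorter induction.

3. Prepare each replicate on a separate day with all four conditions together, at about 70 to 80% confluence. Start with one or two 15 cm dishes per sample and check the yield.

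4. Withdraw EGF, serum and insulin for between four hours and overnight, since MCF10A medium stimulates these pathways. Add EGF at around 20 ng/ml, or vehicle, staggering dishes so that each gets exactly ten minutes.

5. Rinse quickly with ice-cold PBS and lyse immediately on the dish, without trypsinising. A usual buffer is fresh 8 M urea in 50 mM HEPES, pH 8, with protease and phosphatase inhibitors. Don't heat it, and avoid Triton and NP-40.

6. Sonicate, clarify, measure protein by BCA and freeze at minus 80°C. Blot an aliquot of every sample before sending them on dry ice, so that you can replace any failed stimulation.

Include a total proteome measurement from the same digests, to distinguish altered phosphorylation from altered protein abundance. The main statistical test is the interaction between knockdown and EGF. Standard enrichment yields mostly phosphoserine and phosphothreonine, so receptor-proximal tyrosine sites may need an additional antibody enrichment.

To book, please send us your preferred dates, budget and whether tyrosine sites are a priority, and confirm the buffer with us before harvesting.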